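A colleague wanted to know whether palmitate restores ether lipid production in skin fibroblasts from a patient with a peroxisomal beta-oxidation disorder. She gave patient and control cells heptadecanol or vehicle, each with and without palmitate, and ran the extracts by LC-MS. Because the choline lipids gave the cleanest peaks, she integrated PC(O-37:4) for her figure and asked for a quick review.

Judge rescue by PE(O-39:7), and show PC(O-37:4) separately as a secondary readout. Normalize each to its class standard and protein, then subtract the matching value without heptadecanol. Ask whether palmitate raises the patient cells' PE marker, and compare that level with both untreated and supplemented controls.

PC alone can hide recovery. Palmitate can restore ether PE almost fully in beta-oxidation-deficient cells while their ether PC stays flat, and it markedly lowers labeled ether PC in normal cells. This pattern rests on limited HeLa evidence, so examine both classes in these fibroblasts.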